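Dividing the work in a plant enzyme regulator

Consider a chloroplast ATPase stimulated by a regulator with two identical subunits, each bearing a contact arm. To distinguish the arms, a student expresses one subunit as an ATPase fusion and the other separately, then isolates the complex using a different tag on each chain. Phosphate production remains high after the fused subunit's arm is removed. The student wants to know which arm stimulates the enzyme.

Most people would compare rates and declare the missing arm unnecessary. That comparison assumes the cuvette still contains the complex that left the column. Yet an arm gripping the ATPase can stabilize the assembly without touching the dimer interface. Removing it may liberate the separate subunit, whose wild-type homodimers can then reach other ATPase molecules. An essential arm could thus appear useless.

Make both single deletions, the double deletion and the unmodified complex. Collect early fractions with balanced chain ratios from the second column, gel-filter them cold, and assay without delay alongside ATPase alone and unfused mixtures.

Above all, examine each preparation by size exclusion with multiangle light scattering at the reaction temperature, preferably in reaction buffer. Elution position is inadequate because flexible arms affect migration. Free regulator dimers, or particles near twice the intended mass, mean that the rate belongs to a mixture. Only a mutant that remains intact and active shows that its remaining arm suffices.

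How much free dimers compensate is uncertain. Adding increasing amounts to the double deletion tests whether they can.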